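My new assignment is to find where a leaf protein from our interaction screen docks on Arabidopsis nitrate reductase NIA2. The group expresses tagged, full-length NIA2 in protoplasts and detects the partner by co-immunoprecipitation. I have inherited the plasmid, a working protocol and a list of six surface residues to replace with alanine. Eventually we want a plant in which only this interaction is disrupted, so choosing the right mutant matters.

Picking the faintest partner band could give me the wrong plant. NIA2 is inhibited when S534 is phosphorylated and 14-3-3 proteins bind there. If a substitution increases that phosphorylation, the partner might let go because the enzyme has been switched off. The mutant could be abundant and soluble, and I would mistake it for a docking mutant. Above all, I need to see each substitution with and without that switch available.

First, I'll confirm the position of S534 in our clone and look up other inhibitory sites. If several seem plausible, I'll start with any whose phosphorylation climbs as binding drops.

Second, I'll build wild type, S534A, and all six candidates on both backgrounds. That is 2n + 2, or fourteen constructs. Cluster mutants come later and get paired too.

Third, I'll process the panel together, under the same lighting because this phosphorylation responds to light, and with phosphatase inhibitors in the buffer. I'll blot the precipitates for NIA2, partner and phospho-S534. I need a site-specific antibody, and S534A will be its negative control.

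Fourth, I'll divide the partner and phospho signals by precipitated NIA2. The reference for singles is wild type. The reference for doubles is S534A, since a general gain in binding could otherwise pass for rescue.

Fifth, I'll sort the candidates. More phosphorylation in the single and recovered binding in the double probably means regulation, though neighbouring residues could still make contacts. Partial recovery could mean both roles. Failure on both backgrounds is what I want for the plant, once I have excluded misfolding.

Finally, I'll check another partner for selectivity and measure nitrate reduction separately, since activity and binding need not track each other.

This concern rests on mostly qualitative work with one overexpressed human protein, GEF-H1. How often it applies elsewhere is unknown, so the phospho blot and doubles will have to settle it for NIA2.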